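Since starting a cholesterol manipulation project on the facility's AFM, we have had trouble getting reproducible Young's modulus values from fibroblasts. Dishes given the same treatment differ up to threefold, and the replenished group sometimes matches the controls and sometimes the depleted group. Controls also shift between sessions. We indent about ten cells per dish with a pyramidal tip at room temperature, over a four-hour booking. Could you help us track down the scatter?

The likeliest cause is cells changing over four hours at room temperature, compounded by sampling too few with a sharp tip. First, plot your existing moduli against time out of the incubator. A trend suggests deterioration, while steps between sessions suggest calibration or culture differences.

1. Stagger treatments so every dish has the same delay, and finish each within 30 to 45 minutes. Use HEPES-buffered, serum-free medium, ideally at 37 °C, since serum resupplies cholesterol. Randomize the order, with controls first and last.

2. Switch to a roughly 5 µm sphere on a 0.01 to 0.06 N/m cantilever, which averages over stress fibres. Measure about 30 cells per condition across several dishes, on at least three days, treating days as replicates.

3. Calibrate deflection sensitivity in liquid after thermal settling, and check the spring constant. A reference polyacrylamide gel measured each session will separate instrument drift from biology.

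4. Indent beside the nucleus at a fixed speed, around 2 µm/s. Fit a consistent depth, within about 10% of cell height, and inspect the contact points.

5. Match passage, density, coating and time since plating. Assay cholesterol in sister dishes, since replenishment itself may vary.

Spend the next booking on untreated dishes and the gel, and resume treatments once dish medians agree within roughly 20 to 30%.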